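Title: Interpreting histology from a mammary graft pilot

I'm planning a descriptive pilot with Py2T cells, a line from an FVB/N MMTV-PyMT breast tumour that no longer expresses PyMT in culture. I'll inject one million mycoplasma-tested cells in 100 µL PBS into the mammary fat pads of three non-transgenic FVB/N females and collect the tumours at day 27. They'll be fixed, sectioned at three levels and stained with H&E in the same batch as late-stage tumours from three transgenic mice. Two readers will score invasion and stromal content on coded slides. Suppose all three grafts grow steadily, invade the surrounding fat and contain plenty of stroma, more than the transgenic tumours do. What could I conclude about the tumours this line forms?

Let's start with what the host sees. These mice share the line's FVB/N background, but they have no reason to be tolerant of PyMT. If the transgene switched back on, could an immune response be supplying our apparent stroma? We would need both substantial re-expression and an infiltrate large enough to reshape the tumour. We have no evidence of the first, and dense lymphocytes look quite different from fibrous stroma on H&E. Steady growth in all three mice also argues against strong rejection, although it doesn't exclude some immune response. Unless we see heavy infiltrates or regressing areas, this is an unlikely explanation, and it wouldn't undo the observed invasion.

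Next, we should ask what we are calling stroma. Py2T cells can undergo epithelial to mesenchymal transition, so some spindle cells could be tumour cells resembling fibroblasts. That matters if we want to quantify recruited host cells, for which we would need a lineage label. It matters much less for describing collagenous, vascular tissue between tumour nests, which we can recognise on these slides.

Finally, we are comparing a 27-day graft made from an injected bolus with a tumour that developed gradually from ducts. Injection injury and tumour age could account for a good part of the stromal difference, so we can't assign it to the cells alone. They would not readily explain sustained growth with infiltration of fat across several section levels.

We can therefore conclude that Py2T cells are tumorigenic in immunocompetent, syngeneic mice and, under these conditions, form locally invasive, stroma-rich tumours, with more histological stroma than the transgenic tumours examined. That is a sound result for a descriptive pilot. The origin of the spindle cells, PyMT status in the grafts and metastatic ability remain separate questions.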